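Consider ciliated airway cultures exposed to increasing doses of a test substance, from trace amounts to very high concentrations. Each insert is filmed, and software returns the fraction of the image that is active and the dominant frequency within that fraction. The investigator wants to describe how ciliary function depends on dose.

A hasty fit could show cilia recovering at doses that actually destroyed the tissue. To see why, write each pixel's fluctuation as attached ciliary motion + other motion + noise.

Active area counts pixels where this sum fluctuates enough, and frequency describes the same sum. As tissue dies, the first term shrinks, but the second may grow, perhaps through debris or detached cells, although the cause is unconfirmed. Both outputs can therefore stay high together, and filtering one by the other cannot establish validity.

It follows that evidence of survival must come from outside the video. Run resazurin on the filmed inserts and compute viability = 100 × (sample − blank)/(matched vehicle − blank). Where low viability coincides with high lactate dehydrogenase release, barrier collapse or histological cell loss, report cytotoxicity and omit the insert from both fits. No cutoff is validated, so begin at 50%, verify against pilot histology, and refit at 30%, at 70% and without exclusions.

In survivors, low area reflects impairment and stays in. Frequency additionally requires visible beating and area above the noise floor.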